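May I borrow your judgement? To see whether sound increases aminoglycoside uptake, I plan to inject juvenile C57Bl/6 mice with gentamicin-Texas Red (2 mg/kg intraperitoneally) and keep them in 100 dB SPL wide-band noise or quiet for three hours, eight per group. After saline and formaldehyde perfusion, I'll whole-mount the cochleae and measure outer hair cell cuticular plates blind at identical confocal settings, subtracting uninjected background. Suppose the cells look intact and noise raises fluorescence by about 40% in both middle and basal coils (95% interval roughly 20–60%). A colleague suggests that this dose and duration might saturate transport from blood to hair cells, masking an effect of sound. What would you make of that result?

Let's start with what the microscope sees, which is Texas Red fluorescence retained at the cuticular plate after perfusion and fixation. If sound did nothing to tracer accumulation, we would expect a noise-to-quiet ratio near 1. We have about 1.4 in both coils, with an interval of roughly 1.2 to 1.6.

Now we can draw your colleague's saturation curve. If transport had reached a ceiling that sound couldn't alter, both groups would sit on the same plateau and we would again get a ratio near 1. That would be a fair concern after a null result, but complete masking is incompatible with the increase we see. Partial saturation could compress the difference, making 40% smaller than the effect at a lower dose or earlier time. If sound instead raised the transport ceiling, that would still be increased uptake.

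What else could brighten these cells? Noise might increase autofluorescence, but it would have to add red signal equal to 40% of the tracer signal in quiet animals. That is unlikely in intact-looking cells at wavelengths where native fluorescence is weak. Tracer left in blood is also a poor explanation, because we have perfused and are optically sectioning an avascular surface. Finally, ruptured cells could flood with tracer, but the preserved appearance argues against gross damage driving the average.

So we should take the result as good evidence that this noise exposure increases gentamicin-Texas Red accumulation in middle and basal outer hair cells, by about 40% under these conditions. Saturation doesn't undermine that conclusion. The measurement leaves open whether sound increases delivery into endolymph, entry through transduction channels or both, and a lower dose or shorter exposure would be useful only to explore the size and kinetics of the effect.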